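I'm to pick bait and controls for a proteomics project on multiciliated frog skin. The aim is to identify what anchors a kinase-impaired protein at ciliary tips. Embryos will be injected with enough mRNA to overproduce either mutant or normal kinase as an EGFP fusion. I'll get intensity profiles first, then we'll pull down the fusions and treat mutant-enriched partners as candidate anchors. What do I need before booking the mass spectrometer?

Looking for an anchor assumes that the mutant itself collects at tips. Our profiles can establish that only for its EGFP fusion. If the accumulation needs the tag, I could get a reproducible partner list and still be explaining the wrong thing.

It's tempting to think the normal fusion controls for EGFP. But an overproduced mutant can localize differently between tags while its wild type stays put. I know this only as a qualitative finding for one Tetrahymena kinase mutant, so frog needs its own check. Extra clutches or another impaired allele would leave the label untested.

First, I'll put an unrelated monomeric tag, mScarlet, on both kinases. The vector, linker, tagged end and frog stock will stay the same.

Second, I'll confirm that the normal kinase is still active with its new tag.

Third, I'll compare protein levels, since equal mRNA doses needn't give equal expression. Then I'll image the four constructs side by side at similar levels.

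Fourth, I'll plot intensity from base to tip and compare mutant with normal under each label. Tip enrichment gets its own verdict. A mutant that spreads along the shaft with both labels would be a real finding to report, but wouldn't justify seeking a tip anchor.

If both labels show tip enrichment, a single tag's quirk becomes unlikely, although excess protein could still matter. If just one does, I'll record it as tag-dependent. I can't simply declare mScarlet correct, because it might be hiding a real accumulation. My first attempt at resolving that would be antibody staining of untagged mutant at the same level, with cells lacking the antigen, since tips sometimes stain nonspecifically.

I'll book the instrument for an anchor search once the tip signal survives retagging or is confirmed for the untagged mutant.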